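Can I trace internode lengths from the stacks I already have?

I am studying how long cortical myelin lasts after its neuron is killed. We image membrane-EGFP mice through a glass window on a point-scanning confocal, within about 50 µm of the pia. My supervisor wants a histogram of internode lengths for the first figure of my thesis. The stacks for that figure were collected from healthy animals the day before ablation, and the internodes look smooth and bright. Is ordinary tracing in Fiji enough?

Best answer: Yes, it is. The time to worry is after an axon dies, when its sheath may turn into bright chunks connected by barely visible membrane. Those measurements call for two-photon excitation, because confocal can show false breaks and probably overstates the loss. Your histogram uses images from the day before ablation, so that change has not occurred. Healthy, bright internodes this shallow are well suited to confocal. Trace each one along its full path in the calibrated stack and plot the lengths as planned.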